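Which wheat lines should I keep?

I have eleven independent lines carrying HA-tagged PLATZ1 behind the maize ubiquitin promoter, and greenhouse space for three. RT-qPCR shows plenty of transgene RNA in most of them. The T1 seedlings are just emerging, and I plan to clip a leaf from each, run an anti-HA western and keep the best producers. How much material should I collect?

Collect shoot apices with the unelongated nodes beneath them, peeling away the leaves at about the four-leaf stage (Waddington 3). Stems just starting to elongate, nodes included, also work. Dissection kills the shoot, so save transgene-positive siblings for seed.

Your promoter supplies RNA throughout the plant, but PLATZ1 protein can be undetectable in expanded leaves, apparently because the proteasome removes it. It accumulates where the native gene is most active. Leaf clippings could therefore make you throw out good lines.

First run a small blot of apex, stem and leaf, with matching nontransgenic samples and transfected protoplasts as a detection control. Then compare all eleven lines at one stage in whichever tissue works. The pilot matters because the evidence for this tissue pattern is only qualitative.

If a line has RNA but no band, incubate its living leaf protoplasts with 50 µM MG132 or DMSO alone, extracting at zero, two and four hours. A band seen only with MG132 suggests proteasomal turnover. Adding inhibitor during grinding cannot restore protein already lost.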